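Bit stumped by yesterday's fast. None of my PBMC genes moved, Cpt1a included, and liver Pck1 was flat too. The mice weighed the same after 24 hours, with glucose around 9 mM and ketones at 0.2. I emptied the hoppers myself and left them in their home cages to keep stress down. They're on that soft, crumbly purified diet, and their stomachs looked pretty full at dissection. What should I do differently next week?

Your mice almost certainly kept eating, most likely from crumbs of that soft diet in the bedding. A real 24-hour fast usually takes off around 10 to 15% of body weight, lowers glucose to roughly 3 to 6 mM and raises ketones to about 1 mM or more. Your readings and the full stomachs all describe fed animals, so there is no reason to troubleshoot the qPCR yet.

For next week:

1. Move the mice into clean cages with fresh lids and hoppers when the fast starts. Transfer the fed controls at the same time so that both groups get the same disturbance.
2. Use non-nutritive bedding such as aspen, avoiding corncob, and remove edible enrichment. Keep water available, and limit stress with familiar cage mates and fresh nesting material, since fasted mice chill easily.
3. Label the cages and tell the facility staff, so nobody refills an empty hopper. Ask whether that could have happened yesterday, too.
4. Weigh each mouse at the start and end, and check tail glucose and ketones before culling. If they still look fed, postpone the collection. Check beforehand that the expected weight loss fits your approved limits.
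5. Collect both groups at the same time of day, alternating fed and fasted animals. Keep food away while they wait, as even brief refeeding starts to reverse the response.

If weight loss is still small in clean cages, look for bedding or faeces in the stomachs. A second cage change partway through reduces access to faeces, with raised grid floors as a last resort if your protocol allows them.

Run liver Pck1 before using the PBMC RNA. Cpt1a can stay flat in mouse PBMCs even after a good 24-hour fast, so confirm their response with Srebf1, Insig1 and Scd1, which should fall as insulin drops. This may not hold in every lab or on your diet, so check it against your fed controls. If Pck1 rises along with ketones and those three still stay flat, then look at isolation time and cell composition. Keep yesterday's RNA for primer testing and standard curves, but leave those animals out of the fasted dataset.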